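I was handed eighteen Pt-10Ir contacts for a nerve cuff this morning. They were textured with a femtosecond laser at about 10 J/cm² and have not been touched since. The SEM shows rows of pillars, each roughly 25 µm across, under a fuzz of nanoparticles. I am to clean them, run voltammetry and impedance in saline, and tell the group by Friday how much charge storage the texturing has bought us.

I will clean these with a CO₂-snow jet and keep them out of the ultrasonic bath. The fuzz has to go, because it adds charge storage that disappears as particles detach. But on this texture, one minute of ethanol sonication can snap off pieces as large as 5–10 µm. Charge storage and capacitance would drop while the pillars still looked fine, and I would undersell the texturing.

Snow stabilizes the surface about as well and generally keeps more performance. It also takes pieces up to 2–4 µm, so I must not write "only debris was removed."

I will clamp a spare, spray at about 30° to the stage, and image identical spots before and after at 1,000×, 5,000× and 20,000×. I want the mildest distance and duration that clear the fuzz. The evidence on fragment sizes is thin, so I will measure what goes missing.

Then at least three cleaned and three uncleaned contacts get 45 cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl). Once fresh images confirm stability, I will report ∫|I|dt over one cycle divided by geometric area.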